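The mutation Orc4-R267A is meant to reveal what a yeast replication complex can do when it binds DNA but cannot break down ATP. Under stringent assay conditions, however, it also loses ATP-stimulated DNA binding. Failures caused by a poor grip are then charged to the missing chemistry.

The difficulty is general. If two activities depend on one component, damaging it measures their combined importance, whichever one the experimenter had in mind. Consider a worked case from behaviour.

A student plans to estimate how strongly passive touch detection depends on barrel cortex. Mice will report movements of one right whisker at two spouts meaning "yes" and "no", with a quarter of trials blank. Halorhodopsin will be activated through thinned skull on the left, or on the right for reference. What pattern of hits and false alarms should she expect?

She is assigning a single activity to the component she disables. The hemisphere corresponds to the mutated protein, and sensory evidence to ATP breakdown. The counterpart of DNA binding is probably the hemisphere's share in a competition between the brain's two sides.

The analogy cannot supply the direction, but in whisker detection contralateral silencing can lower both hits and false alarms, while ipsilateral silencing raises both. Her reference would then be biased in the opposite direction from her test, and she would mistake altered choices for severe numbness.

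This pattern is not found everywhere, so she should check for it by running left, right and bilateral silencing, equally lit at each site, against laser-off trials. Pure sensory loss predicts little ipsilateral effect, and a bilateral deficit at least as large as the contralateral one. Imbalance predicts opposite shifts that cancel bilaterally. Since both may occur, she should confirm cancellation and then measure the sensitivity loss that remains, expecting that it may be small.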